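When an incidental trait adds to a score, groups with plenty of it get undeserved credit. I've met this twice in my reading.

In visual search, people are scored on learning to ignore a location where distractors often appear. Highly distractible people have more to suppress, which lifts their scores, so a link with some other ability may be wrongly assigned to learning.

In rodent work, pressure-sensing cages overstate sleep more under some drugs than others, probably by mistaking calm wakefulness for sleep. Adding animals cannot fix that. It takes brain and muscle recordings under each drug.

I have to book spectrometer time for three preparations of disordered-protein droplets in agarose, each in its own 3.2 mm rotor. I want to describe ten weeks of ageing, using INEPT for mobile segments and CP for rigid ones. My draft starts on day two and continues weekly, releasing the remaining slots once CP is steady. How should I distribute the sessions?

My stopping rule assumes both signals simply count material moving between two pools. If one also responds to another changing property, it can drift after the transfer ends, and more replicates will only reproduce the drift. Tumbling speed is my distractibility or calmness, and sample ages are my groups. I could miss late changes, or mistake them for solid redissolving.

The timing is something no analogy supplies. Solid can appear within hours, while INEPT can dip, then rise and sharpen for weeks beyond the CP plateau, probably because the remaining liquid protein moves faster. Other groups' results are mixed, so my schedule must test this.

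I'll book each rotor from packing through day two, and keep sessions to week ten whatever CP does. I'll fit the signals separately, allowing roughly 10% uncertainty between sessions. Early and late slots will include proton and carbon T2 measurements, and I'll age spare samples to check for fragments and dissolving droplets.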